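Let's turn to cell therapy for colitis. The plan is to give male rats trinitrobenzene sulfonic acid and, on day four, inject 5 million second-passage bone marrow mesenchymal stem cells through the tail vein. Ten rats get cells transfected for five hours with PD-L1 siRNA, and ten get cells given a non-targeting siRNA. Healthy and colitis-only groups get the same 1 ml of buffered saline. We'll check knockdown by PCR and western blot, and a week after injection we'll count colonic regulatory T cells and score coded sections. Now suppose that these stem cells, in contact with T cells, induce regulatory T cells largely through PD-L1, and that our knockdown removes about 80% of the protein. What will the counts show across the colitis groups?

We start with the colitis-only rats, whose regulatory T cells reflect whatever response the inflamed colon mounts by itself. Stem cells given non-targeting siRNA retain their PD-L1 and should raise that count. Removing about 80% of the protein should take away much of the increase, although residual PD-L1, other mediators and gradual recovery from the transient knockdown should preserve some of it.

Could we instead get fewer regulatory T cells because transfection stops the stem cells from reaching the colon? Both preparations undergo the same transfection and are injected at the same passage and dose, so any effect of handling on migration is shared, as is trapping in the lungs. A difference would require the PD-L1 siRNA specifically to cause a large change in trafficking. Homing depends mainly on chemokine receptors and adhesion molecules, and we have no particular reason to expect such a change. It would also have to rival the loss of the cells' main means of inducing regulatory T cells, so it does not alter our prediction.

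We expect the highest colonic regulatory T cell counts in rats given the non-targeting siRNA cells and the lowest in the colitis-only rats. The PD-L1 knockdown group should fall between them, probably nearer the colitis-only group.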